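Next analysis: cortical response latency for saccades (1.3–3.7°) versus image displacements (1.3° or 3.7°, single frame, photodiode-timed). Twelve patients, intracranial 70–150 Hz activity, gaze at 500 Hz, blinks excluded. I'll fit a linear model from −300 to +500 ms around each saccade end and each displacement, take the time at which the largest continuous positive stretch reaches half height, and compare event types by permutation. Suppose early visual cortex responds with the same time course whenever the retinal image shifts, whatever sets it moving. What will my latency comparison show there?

The comparison depends on where time zero falls relative to the retinal shift. A displacement is effectively instantaneous and is timed when it happens. A saccade of 1.3–3.7° lasts roughly 20–30 ms and is timed here at its end, when the image has already been moving for that long.

Suppose the cortex reaches half height 60 ms after the shift begins. The displacement will measure 60 ms, whereas a 25 ms saccade will measure 35 ms. Even if the effective trigger is peak velocity, the saccade will lead by roughly 10–15 ms. The offset disappears only if the response starts from landing.

Other timing errors are smaller. Gaze sampling contributes about 2 ms, and the photodiode removes most display delay. Filtering broadens both responses similarly. The alignment offset, in contrast, has the same sign at every electrode, so permutation testing can readily declare it significant.

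The analysis will most likely show saccade responses leading by roughly 20–30 ms despite identical cortical dynamics, which could be mistaken for prediction or corollary discharge. Refit with saccades aligned to movement onset, where the difference should shrink to about zero, and use peak-velocity alignment as a sensitivity check. An end-aligned lead no greater than saccade duration is not evidence of an extraretinal signal.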